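Is a receptor modelled alone really without a partner? AlphaFold 3 can fold a receptor's floppy tail into the cavity meant for signalling proteins, probably pushing it toward an open shape. The remedy is to predict again without the tail. In general, a reference state may contain a substitute for the very thing omitted.

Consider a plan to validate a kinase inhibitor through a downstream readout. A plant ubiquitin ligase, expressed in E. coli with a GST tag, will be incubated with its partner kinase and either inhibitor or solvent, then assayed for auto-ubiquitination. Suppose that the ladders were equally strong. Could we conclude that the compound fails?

The inhibited reaction is the supposedly partnerless reference, and its substitute would be phosphate attached before purification. The resemblance is one of logic only, but the consequence is similar: the ligase would look switched on regardless, and a good inhibitor could be rejected.

A ligase lacking a kinase domain can indeed be phosphorylated and active as isolated, probably through bacterial Ser/Thr kinases, although the frequency is unknown. Therefore treat it with lambda phosphatase and 1 mM MnCl₂ for two hours at 30°C, and repurify. Compare phospho-signal and activity in as-purified, mock, stripped and rephosphorylated samples. If both fall and are restored, test the inhibitor during the one-hour rephosphorylation of stripped ligase.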